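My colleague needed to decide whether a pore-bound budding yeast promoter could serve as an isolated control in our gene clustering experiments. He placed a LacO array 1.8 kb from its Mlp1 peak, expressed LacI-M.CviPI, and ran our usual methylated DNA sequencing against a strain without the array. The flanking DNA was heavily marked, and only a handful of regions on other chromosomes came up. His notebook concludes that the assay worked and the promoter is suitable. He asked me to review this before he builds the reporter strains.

Move the array to about 7–9 kb from the Mlp1 peak and repeat the mapping before adopting this control. Check both sides of the new position so that it does not end up beside another peak.

The present insertion is close enough to the pore attachment site that even a well-connected promoter could look isolated. Tethered chromatin probably moves too little to carry the enzyme to most partners, and the count can fall several-fold or by more than tenfold. Heavy marking of the flanks shows that the enzyme is active and recruited, but it does not establish long-range reach.

Keep the array length, induction and calling thresholds unchanged, then count partners beyond 30 kb or on other chromosomes. Record the spacing with each total. If the list grows substantially, choose another control. If it remains short relative to other loci mapped at similar spacing, his choice is reasonable, although insertion context can still contribute. He should keep the original data, because those few hits may be the promoter's closest partners.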